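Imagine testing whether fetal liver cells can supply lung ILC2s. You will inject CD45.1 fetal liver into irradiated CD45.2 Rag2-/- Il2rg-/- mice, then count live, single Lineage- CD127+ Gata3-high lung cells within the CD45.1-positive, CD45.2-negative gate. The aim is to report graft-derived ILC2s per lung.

Question 1: When can Gata3 gating overstate graft output?

It can when donor and host share a CD45 allele, because some untransplanted lungs of this strain contain a few Lineage- CD127+ Gata3-high cells. Labs' results disagree, so such designs need a check of untransplanted, similarly conditioned hosts.

Question 2: Could those cells enter this count?

No. They carry only CD45.2, which the gate excludes.

Question 3: Must you add ST2 and CD25 to assign origin?

No. The allele already establishes it, so report the gated cells as graft-derived.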